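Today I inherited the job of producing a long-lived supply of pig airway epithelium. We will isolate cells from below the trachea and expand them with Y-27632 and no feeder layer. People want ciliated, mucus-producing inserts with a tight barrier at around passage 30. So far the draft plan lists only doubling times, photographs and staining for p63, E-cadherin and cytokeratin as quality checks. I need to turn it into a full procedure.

My biggest decision is the gas during expansion. At ambient oxygen, these cells can pass every check in the draft and still, at late passage, almost always peel away within about a fortnight of airlift. I could not repair that with low oxygen or inhibitor during differentiation, so I have to get it right from the start.

First, I will put the fresh isolate into a humidified 37 °C incubator at 2% O₂ and 5% CO₂, with nitrogen making up the rest. Every passage stays there.

Second, I will grow the cells on collagen I in 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed shapes until passages 10 to 13 should not alarm me. I will freeze vials along the way and label them with their oxygen history, which can also shift readouts such as baseline IL-8.

Third, I will load inserts with 200,000 cells/cm², give them two to four days to cover the membrane, and then put differentiation medium in the lower chamber alone.

Fourth, I will differentiate at ambient oxygen, because hypoxia can hold back ciliation. Y-27632 stays in, as older monolayers generally open gaps without it.

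Fifth, I will run pilots from every pig at the passage people will use, with and without inhibitor, for at least three weeks. Resistance is (sample ohms − blank ohms) × membrane area. A sound culture can stay above 1,000 Ω·cm², whereas detachment and a return to baseline by day 14 mean failure. I will stain cilia and mucins separately and expect less of each than in young cultures.

Those pilots matter because the approach has little replication and comes from one laboratory. I do not know the passage at which ambient cultures begin to fail, or whether 2% is the best possible setting.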